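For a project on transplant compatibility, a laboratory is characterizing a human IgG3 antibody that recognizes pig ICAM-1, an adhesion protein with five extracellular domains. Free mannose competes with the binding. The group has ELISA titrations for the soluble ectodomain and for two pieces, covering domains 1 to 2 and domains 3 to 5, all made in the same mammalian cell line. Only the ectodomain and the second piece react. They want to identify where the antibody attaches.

An ELISA signal depends on a site being present, carrying a suitable glycan and being accessible. Shortening a protein might change the last two, although neither mechanism is established. Thus a blank piece cannot exclude its domains, and a reactive piece cannot prove a contact in the whole protein. The procedure follows from this.

1. Since exclusion is unsafe, titrate all five domains alongside both pieces and the ectodomain. Few antibodies are known to bind a domain while missing its parent, so only testing will tell.

2. Since a control vouches only for its own epitope, use two control antibodies per domain where possible. Keep the test antibody as IgG3, because conversion to IgG1 can weaken binding.

3. To separate sugar from folding, compare untreated, mock-incubated, PNGase F-digested and denatured, reduced antigen. Signal that survives unfolding but drops on digestion implicates glycans. Any remainder may reflect incomplete digestion.

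4. Mannose competition does not establish glycan class. Compare ordinary antigen with antigen from GnTI-deficient cells, which lack complex glycans, after verifying its lower mass. Weaker binding points to processed glycans.

5. Since any glycan might contribute, remove every N-linked site individually from each reactive domain, including complex-type sites. Over identical concentrations, calculate R = mutant area under the curve / wild-type area under the curve. An R clearly below 1 marks a candidate contact, while an R above 1 may mean reduced shielding. Check each candidate's glycan class against site-specific mass spectrometry data.

6. Since R describes only the fragment, repeat candidate knockouts singly and together in the ectodomain, and test a version lacking the region. This step decides the assignment. Unchanged binding means the contact may be incidental or other sites may compensate.

Until then, claim only domain binding and a probable glycan contact. An epitope spanning protein copies needs mapping in the assembly, and glycans on pig tissue may differ from recombinant ones.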